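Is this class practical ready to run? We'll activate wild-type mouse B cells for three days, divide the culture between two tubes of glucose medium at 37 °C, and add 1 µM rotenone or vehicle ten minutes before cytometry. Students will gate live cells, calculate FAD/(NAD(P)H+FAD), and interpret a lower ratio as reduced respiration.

Best answer: You're inferring a rate from cofactor fluorescence, which can mislead when the groups have had time to settle into different metabolic states. Activated B cells with a lasting defect in mitochondrial DNA replication, for example, can keep near-resting NAD(P)H and show a higher ratio while respiring less. That reversal has no proven cause and varies between labs, so check for it if you ever study such mutants.

It requires a long-standing defect, however, and your tubes share one healthy history until the last ten minutes. Both have already made their activation-induced gain in NAD(P)H. Rotenone simply stops complex I from oxidising NADH, which accumulates and lowers the ratio. Run the practical as written, and have students compare the ratios calculated from each tube's median intensities.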